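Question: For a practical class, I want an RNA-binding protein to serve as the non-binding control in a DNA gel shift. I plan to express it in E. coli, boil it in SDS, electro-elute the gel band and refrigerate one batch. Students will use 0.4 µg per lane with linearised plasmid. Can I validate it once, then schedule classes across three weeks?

Best answer: You're relying on an absence of signal from a preparation that may hold more than protein. Leftovers from earlier steps can make an active sample look inert. Sequencing labs meet this when a DNA extract's elution buffer reportedly inhibits library preparation, though the DNA is fine.

Your leftover would be bacterial RNA, which can stay with the protein through boiling, SDS-PAGE and elution, and conceal DNA binding. It can also disappear within about ten days at 4°C, so your negative control might start shifting mid-course.

Before fixing dates, titrate mock-treated protein against DNA beside a portion predigested with RNases A and T1 for 30 minutes at 37°C. Add RNase-plus-DNA and protein-only lanes. Verify that the digested protein remains dissolved, and that a gel and A260/280 show the RNA gone. If either fails, try anion exchange or on-column urea washes with refolding. Adopt this control only if soluble, RNA-free protein still leaves the DNA unshifted.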